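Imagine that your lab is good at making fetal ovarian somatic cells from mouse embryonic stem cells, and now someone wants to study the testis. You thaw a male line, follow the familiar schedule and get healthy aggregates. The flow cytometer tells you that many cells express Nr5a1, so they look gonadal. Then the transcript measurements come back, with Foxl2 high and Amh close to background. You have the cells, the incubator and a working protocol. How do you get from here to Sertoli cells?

Add twenty micromolar IWR1 on day four, and leave BMP4 at twenty nanograms per milliliter and FGF9 at two. That one addition inhibits WNT signaling and sends the cells down the Sertoli path. Write down twenty micromolar, because many of you have used this compound at two. We don't know how low you can go, so keep twenty in any titration.

Now, you learned that BMP favors the ovary, so why not take it out? In this dish, it is part of how we make gonadal tissue. Functional Sertoli-like cells appear while it is there, and blocking it is uncharted. You also learned that FGF9 favors the testis, but even a hundred nanograms per milliliter won't replace the inhibitor.

Let's walk through the whole run. You spend forty-two hours making epiblast-like cells. From then on, you use supplemented Glasgow's medium, preferably with ten percent KnockOut Serum Replacement. On day zero, you aggregate with fourteen micromolar CHIR99021, plus BMP4 at one nanogram per milliliter and EGF at fifty. Yes, CHIR activates WNT. It may even have a lingering feminizing effect, though that is unproven, but you need it to turn on Nr5a1.

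On day two, you change the medium, keeping BMP4 and EGF at those levels and replacing CHIR with three micromolar retinoic acid, one micromolar PD0325901 and thirty nanograms per milliliter of Sonic hedgehog. On day four comes the IWR1 medium I began with. Day six is too early to harvest, so wait until about day eight, and sort cells high for Nr5a1 and Sox9 and negative for PDGFR alpha.

How will you know it worked? Without inhibitor, that population should barely exist. With it, Amh goes up and Foxl2 comes down. Stain for AMH and PAX8 too, since Pax8-positive supporting-like cells share Sox9. Finally, remember that this is a mouse method. It isn't established for human cells, or for building a testis without host tissue.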